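A hasty observer might call a feeding rat's chin numb because it ignores every filament in a set used to test touch on paws. In fact, withdrawal under these conditions often takes more than the set's maximum of 15 g. Extending the series to 40 g usually reveals it.

Embryonic striatal neurons invite a similar misreading. They spread evenly across stripes of a guidance protein at a concentration that repels neighbouring cells, yet collect on stripes coated with fivefold more. In both assays, success with one target lends false authority to a negative result with another.

**Worked case**

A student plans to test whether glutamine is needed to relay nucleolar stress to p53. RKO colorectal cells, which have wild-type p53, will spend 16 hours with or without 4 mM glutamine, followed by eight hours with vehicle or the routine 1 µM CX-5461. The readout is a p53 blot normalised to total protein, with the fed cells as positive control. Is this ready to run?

The control validates the stimulus only in the group already known to respond. A group with a higher threshold can remain at baseline with all its machinery working. Here, fed cells stand in for the paw or the repelled neurons, and a flat blot from deprived cells would be blamed on the relay.

Although the mechanism is unresolved, 1 µM can fail to deplete pre-rRNA when glutamine is absent. Synthesis of the relay proteins uL5 and uL18 continues, and about 10 µM can bring back both the pre-rRNA fall and the p53 rise.

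The plan therefore needs 3 and 10 µM arms in each medium, plus pre-rRNA RT-qPCR normalised to that medium's vehicle. Since CX-5461 also targets topoisomerase II, check that uL5/uL18 knockdown removes any recovered p53 response. Judge the relay only at a concentration that demonstrably lowers pre-rRNA without glutamine.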